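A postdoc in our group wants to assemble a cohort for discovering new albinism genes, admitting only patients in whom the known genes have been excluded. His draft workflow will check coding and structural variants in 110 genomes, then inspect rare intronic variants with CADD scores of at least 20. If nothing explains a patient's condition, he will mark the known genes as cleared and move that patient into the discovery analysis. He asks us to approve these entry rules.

The intronic step cannot support the word "cleared." CADD 20 excludes roughly nine of every ten known pathogenic human branchpoint variants. A patient with such an allele in a familiar albinism gene would usually enter the discovery cohort, missing a diagnosis and inviting a false lead elsewhere. Switching to SpliceAI 0.5 has the same weakness, and even zero on that scale does not exclude a severe defect.

He should return to the quality-checked calls before score filtering and run BPHunter. Substitutions and deletions at −2 to 0 of branchpoints 3–100 nucleotides from the downstream acceptor belong on their own shortlist. From those with BPHunter scores of 3 or higher, he should take motif deletions and changes at 0 or −2 first, preferring well-supported consensus sites with few alternatives. Exon trapping against reference constructs suits these genes, several of which are poorly expressed in blood.

We should approve the rules with one amendment: hold back patients whose branchpoint candidate could complete a diagnosis, test its splicing, and send those with confirmed defects for diagnostic review.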